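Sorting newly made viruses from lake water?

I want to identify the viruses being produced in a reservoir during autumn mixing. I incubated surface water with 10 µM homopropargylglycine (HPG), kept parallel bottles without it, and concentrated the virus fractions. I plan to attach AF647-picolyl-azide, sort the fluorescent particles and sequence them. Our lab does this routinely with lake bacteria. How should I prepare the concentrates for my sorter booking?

Best answer: Allow six hours for the click reaction. Virions are barely detectable on a cytometer, so the half hour that suits bacteria can leave them buried in noise. Reacting longer with very dilute dye can raise brightness while reducing background. Keeping oxygen out preserves catalytic Cu(I) and should protect the DNA.

Wash each concentrate three times with 0.02 µm-filtered PBS on 100 kDa filters. Bubble every solution with argon, then prepare fresh 250 µL reactions containing just 0.1 µM dye, with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. Leave them in nearly full, closed tubes in the dark at room temperature.

Afterward, wash again, stain with SYBR Gold, keep at 4 °C and sort within 12 hours. Set your gate on AF647 versus side scatter using the identically clicked HPG-free sample.

These conditions come from coastal seawater and may not be optimal for lakes. Click portions of both concentrates for 30 minutes too, and switch only if that separates them adequately at unchanged instrument settings.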